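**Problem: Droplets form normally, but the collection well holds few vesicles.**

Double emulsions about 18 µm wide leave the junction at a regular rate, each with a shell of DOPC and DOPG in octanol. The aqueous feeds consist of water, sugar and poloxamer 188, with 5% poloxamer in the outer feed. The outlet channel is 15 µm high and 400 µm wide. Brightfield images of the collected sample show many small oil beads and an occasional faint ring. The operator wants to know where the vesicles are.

The vesicles may be present but hard to see, or they may have burst. In glycerol-free solutions, 5% poloxamer can break them during dewetting, when octanol withdraws from the membrane. Outcomes across laboratories run from almost complete loss to reliable survival, and nobody has established why. Counting oil beads cannot settle your case, because both outcomes produce them.

1. **Diagnose a small batch.** Include a dye in the core and a fluorescent lipid. Plenty of filled rings means the formulation works. Few rings, loose oil and a glowing background indicate rupture. Rings with lasting oil caps indicate stalling.

2. **For rupture, cut the surfactant.** This is the most important change. Try 0.1% w/v (1 mg/mL) in 0.5 M glucose outside and 0.02% in 0.5 M sucrose inside, then image again.

3. **For stalling, review the lipids.** Begin at 25 mg/mL with 2:1 DOPG:DOPC. Separation on the chip needs roughly 15 mg/mL at 67% DOPG, or 35 mg/mL at 33%.

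4. **Keep droplets confined.** Aim for a diameter-to-height ratio near 1.2, as here. At 0.8 or below, expect incomplete separation.

5. **Slow the stream.** Total flow divided by cross-section should be near 1 mm/s, which means about 22 µL/h in this channel. Provide 30 seconds of residence, although conversion should take about 10 seconds or less.

6. **Spin only if caps persist.** Use 2,000 × g for one minute. Expect roughly twice the size variation, and avoid harder spins, which fragment vesicles.

7. **Consider any added salt.** Around 100 mM can stall DOPC/DOPG despite spinning. If it does, try a POPC-based mixture with 20% cholesterol and 30% anionic lipid, replace about 60% of the POPC with DPPC, and centrifuge.

8. **Confirm single bilayers.** Compare calcein release through α-hemolysin pores with an untreated control.

These settings come from one setup with roughly 16 µm droplets, and 0.1% is not a proven optimum. Verify each adjustment by counting filled vesicles.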